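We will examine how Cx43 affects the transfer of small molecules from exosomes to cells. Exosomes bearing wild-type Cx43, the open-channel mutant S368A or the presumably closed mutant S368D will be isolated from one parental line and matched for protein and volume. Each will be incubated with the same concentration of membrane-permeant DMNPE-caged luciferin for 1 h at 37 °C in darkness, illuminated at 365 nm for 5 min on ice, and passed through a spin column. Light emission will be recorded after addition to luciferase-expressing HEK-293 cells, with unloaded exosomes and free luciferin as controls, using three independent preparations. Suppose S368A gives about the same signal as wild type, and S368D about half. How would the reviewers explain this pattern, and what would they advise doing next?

I need to explain both why the open mutant adds nothing and why the closed one leaves half the signal. Phosphorylation at S368 reduces Cx43 permeability. If wild-type Cx43 in exosomes is mostly unphosphorylated there, it already behaves like S368A. Aspartate imitates phosphate imperfectly, so S368D may remain partly permeable, and some luciferin probably arrives by uptake, fusion or leakage regardless of Cx43.

Could S368D exosomes simply hold half as much luciferin? The caged compound crosses lipid without needing a channel, and the preparations share a parental line, protein amount, substrate concentration and illumination. A consistent twofold loading deficit would require a substantial change in vesicle number or size, which seems unlikely. Leakage after uncaging should, if anything, drain the open vesicles more, working against the observed pattern. Measuring luciferin in lysed aliquots after the column would confirm this cheaply.

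I also wonder about the amount of Cx43, since matching total protein doesn't match channel number, and S368 influences trafficking and turnover. A substantial shortfall of S368D could lower transfer without any change in gating. That would alter the mechanism, while still implicating Cx43, and a blot would readily show it.

I expect the reviewers to read the pattern as support for Cx43 channels contributing to transfer, with wild type already largely open and S368D partly restricting delivery. They would advise blotting the exosomes for total and phospho-S368 Cx43, alongside the luciferin measurement, and then comparing all three with loaded Cx43-free exosomes, with and without a blocker such as gap26. If S368D matches the Cx43-free level and resists further block, it is effectively closed and the remaining half uses another route. If it lies above that level and falls with the blocker, it is only partly closed.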